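A response that rises and subsides between observations can pass for no response. Immunologists meet this when staining monkey cells for interferon. They block secretion so that the protein builds up inside, but sooty mangabey cells shut down sooner than macaque cells, and a late block misses their burst. More generally, a schedule that suits one species may overshoot in another.

Exercise

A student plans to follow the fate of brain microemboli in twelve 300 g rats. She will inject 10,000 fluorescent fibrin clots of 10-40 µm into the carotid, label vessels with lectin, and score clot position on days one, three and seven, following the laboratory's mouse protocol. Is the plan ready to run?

Solution

It is not. A borrowed timetable leaves the opening interval unwatched, and whatever is removed in that interval goes unrecorded. The rat stands in for the mangabey, and day one for the late block. She risks three empty time points, indistinguishable from failed injections.

Small fibrin clots can persist for days in mice yet be undetectable in rat vessels and parenchyma by 24 hours. Evidence is sparse, so she should first test her own clots immediately and at 1, 3, 6 and 24 hours, then choose times with enough left to score. A low, known dose of differently coloured polystyrene beads in each injection will identify delivery failures for exclusion. To follow passage through the vessel wall over a week, she should use beads.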